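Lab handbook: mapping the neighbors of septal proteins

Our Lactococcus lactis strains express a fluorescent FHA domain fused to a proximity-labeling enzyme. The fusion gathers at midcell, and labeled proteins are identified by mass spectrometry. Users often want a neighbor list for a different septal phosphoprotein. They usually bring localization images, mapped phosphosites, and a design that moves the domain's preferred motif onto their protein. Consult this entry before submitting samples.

1. Identify the current anchor using threonine-to-alanine mutants, checking morphology in your medium. Midcell fluorescence alone cannot distinguish septal proteins.

2. Repeat this after moving the motif, and confirm that both proteins remain phosphorylated. The old anchor may keep the fusion while yours gains nothing, giving you the wrong neighbor list.

3. Try domains with different peptide preferences. If all choose one anchor, its phosphosite may be the most abundant or accessible.

4. Above all, model the domain against each entire phosphoprotein. Contacts unique to the anchor outside the motif would stay behind in a swap.

5. Mutate those contacts in the anchor, the domain, and both, because predictions need testing from each side. Check phosphorylation, fusion levels, and aggregation, since each can change the signal.

6. Try transferring the extra surface with the motif, or another domain, with the old phosphosite removed to limit competition. Neither approach is established.

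7. Submit samples only when recruitment in the final strain requires the kinase and your threonine, since that ties labeling to your protein.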